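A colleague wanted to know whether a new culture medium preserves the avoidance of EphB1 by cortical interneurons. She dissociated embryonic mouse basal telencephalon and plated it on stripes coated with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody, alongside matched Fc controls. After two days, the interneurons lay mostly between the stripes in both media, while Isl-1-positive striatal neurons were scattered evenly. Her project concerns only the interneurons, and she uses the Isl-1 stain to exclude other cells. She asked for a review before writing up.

Most people would first compare interneuron avoidance in the two media at the standard coating dose, and that is the right analysis here.

That dose becomes a problem when repulsion of one population is taken as proof that another has received enough protein. Stopping cells can require more than repelling them, so a claim that the striatal neurons ignore EphB1 would need a test at about five times the concentration. She makes no such claim. Those cells are excluded from her question, and the response she cares about is already visible.

She should keep her coating conditions and count Isl-1-negative somata on and off the stripes. Dividing each count by the corresponding area gives the densities, and preference is D_on/(D_on + D_off). The Fc controls should sit near 0.5, with avoidance appearing as a lower value. She can then compare the media across independent preparations and report the difference with its uncertainty. The write-up can go ahead as a statement about interneuron repulsion, with no additional dose.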